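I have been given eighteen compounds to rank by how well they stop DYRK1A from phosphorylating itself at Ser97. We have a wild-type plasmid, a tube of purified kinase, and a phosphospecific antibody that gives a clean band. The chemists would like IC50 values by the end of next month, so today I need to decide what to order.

I need kinase that still has this reaction ahead of it. Ser97 is phosphorylated during folding, so our mature stock won't regain the mark after phosphatase treatment. Wild type made in the cold won't gain it either, apparently because activation-loop tyrosine phosphorylation must come first.

I'll order primers for Y319E to mimic that step, with Y319D as backup, and express it in E. coli at 6 °C for 24 hours. Tyr321 stays, because acidic substitutions there aggregate. After purifying cold, I'll check that p-Ser97 starts low and rises with ATP before using any compound.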